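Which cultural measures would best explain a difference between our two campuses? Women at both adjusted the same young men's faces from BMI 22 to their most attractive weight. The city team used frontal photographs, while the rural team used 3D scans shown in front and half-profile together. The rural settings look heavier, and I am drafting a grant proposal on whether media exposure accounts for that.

Ordinarily you would regress settings on media exposure, but here campus is completely confounded with display format. Two-view 3D can add roughly one and a half BMI units over frontal photographs and erase apparent slimming, whereas broadly similar rater groups differ little. You may have no cultural difference to explain.

That estimate rests on few faces, so measure it locally. Have women at both campuses adjust both formats in randomized blocks, average their paired differences, and compare campuses within each format. Pursue media exposure if a campus gap remains.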